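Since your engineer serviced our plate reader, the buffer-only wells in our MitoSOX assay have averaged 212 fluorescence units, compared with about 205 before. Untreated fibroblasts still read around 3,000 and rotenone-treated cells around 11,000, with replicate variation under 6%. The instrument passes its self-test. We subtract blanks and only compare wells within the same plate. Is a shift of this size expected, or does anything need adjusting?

Yes, a shift of this size is normal, and nothing needs adjusting. Seven units is about 3% of your blank, which is within ordinary day-to-day variation. Cleaning or realigning the optics could account for it, as could a different batch of buffer or plates.

It also has no practical effect on your results. The change is about 0.2% of your untreated signal, and subtracting the blank from the same plate removes it. With either blank value, rotenone gives about a 3.9-fold increase over untreated cells. Your unchanged cell readings, replicate variation under 6% and passed self-test all indicate that the reader is performing as it did before.

Carry on with the same gain, wavelengths and read settings, and keep including blanks and the rotenone control on each plate. There is no need to recalibrate or repeat earlier experiments. If you keep an instrument log, note the service date and the new blank value for reference. It would only be worth contacting us if the blanks began climbing steadily, replicates became noticeably noisier or the rotenone response shrank.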